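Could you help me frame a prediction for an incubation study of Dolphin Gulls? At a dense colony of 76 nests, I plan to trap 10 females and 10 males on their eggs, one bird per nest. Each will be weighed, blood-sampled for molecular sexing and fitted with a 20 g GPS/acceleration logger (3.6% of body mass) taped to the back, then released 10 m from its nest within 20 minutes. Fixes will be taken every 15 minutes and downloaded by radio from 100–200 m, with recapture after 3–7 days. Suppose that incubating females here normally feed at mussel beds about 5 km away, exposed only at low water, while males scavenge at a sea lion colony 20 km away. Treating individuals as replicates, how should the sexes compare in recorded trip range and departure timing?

I picture a gull sitting on her eggs when the trap closes. For up to 20 minutes she is held, weighed, bled and taped, and her stress hormones climb. Released 10 m from home, she probably flies off, bathes and preens at the logger. Meanwhile her eggs lie among opportunistic neighbours, so I wonder whether she will still be an incubating bird when I track her.

Her untrapped mate can cover the clutch, the interruption is brief, and her drive to incubate should outlast the fright. Acute stress fades over hours, whereas recording lasts days, and the radio downloads barely intrude. To erase the contrast, failure would have to affect many of the ten birds of one sex and also change where they feed. An occasional lost clutch is plausible, but widespread failure is unlikely. Repeated stationary spells at the nest, and eggs present at recapture, will show who kept incubating.

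Next she commutes carrying an extra 3.6% of her mass. That costs some effort and may lengthen her feeding a little, but it moves neither the mussels nor the tide. A male would have to abandon his usual destination for the fourfold range difference to disappear. At roughly 30–40 km/h, her outward flight takes under ten minutes and could fall between fixes, but an hour or more of feeding will register, and departure is still resolved finely against a 12.4-hour tidal cycle.

I would therefore predict maximum trip ranges near 5 km for females and 20 km for males, clearly separated when summarized per bird. Female departures should cluster shortly before low water, on the falling tide, shifting about 50 minutes later each day. Male departures should be much less tied to the tide, although waiting for a mate to return from the mussels may impose some tidal rhythm on them too.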